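The method I read today is meant to purify particles of the immune protein BAFF coated with receptor. The usual cold spin puts nearly all of them in the pellet, so keeping the supernatant loses them. Nobody knows why they precipitate, though warming redissolves them.

I also read about collecting marine microbes on sterilising filters. Many of the smallest slip through, leaving a collection biased towards larger types. The physics is unrelated, but in both cases the part thrown away holds something the investigator wanted to know about.

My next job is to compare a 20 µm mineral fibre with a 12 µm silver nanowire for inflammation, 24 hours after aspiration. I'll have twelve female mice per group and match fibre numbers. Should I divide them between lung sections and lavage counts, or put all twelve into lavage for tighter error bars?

I too would be keeping a liquid and discarding the rest, which undercounts anything that preferentially stays behind. My pellet is the washed lung. Like the filter, lavage may miss unequal shares: long mineral fibres can cause severe inflammation with modest granulocyte counts, possibly because congestion obstructs washout. Twelve mice could give me a precise ranking in the wrong order.

I'll divide them, controls included. I have no counterpart to warming or a finer filter, so I need to see the cells in place. Eight mice get three 0.8 mL cold saline washes. Four, killed at the same time, go unlavaged into histology, with every lobe scored under code. I'll rank on both, and won't call the mineral milder if its sections show severe lesions.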